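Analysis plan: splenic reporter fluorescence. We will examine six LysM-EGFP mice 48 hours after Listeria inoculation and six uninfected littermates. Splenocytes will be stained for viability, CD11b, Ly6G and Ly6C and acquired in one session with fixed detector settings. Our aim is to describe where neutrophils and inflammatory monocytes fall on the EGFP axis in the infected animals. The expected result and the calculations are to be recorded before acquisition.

We predict largely overlapping histograms after infection, because the resting severalfold gap is not expected to survive changes in activation and maturity. Support is limited, so we specify no overlap percentage.

An EGFP threshold would presuppose separation. We will instead define CD11b-positive neutrophils as Ly6G-positive and Ly6C-intermediate, and monocytes as Ly6G-negative and Ly6C-high. Per mouse, we will divide neutrophil by monocyte median EGFP, expecting nearly one. Overlap will be the sum of binwise minima of identically binned histograms, each scaled to total one. Littermate controls must separate before we interpret any merging.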